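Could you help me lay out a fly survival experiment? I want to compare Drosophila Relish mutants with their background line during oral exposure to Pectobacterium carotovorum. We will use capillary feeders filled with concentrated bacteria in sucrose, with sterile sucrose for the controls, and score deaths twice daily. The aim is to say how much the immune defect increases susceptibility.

Most people would fit each vial with one capillary and attribute the survival gap to genotype. That leaves you unable to tell whether the gap depends on the suspension being the only drink.

The reason to check comes from mosquitoes. Aedes aegypti females fed dense Serratia marcescens in sugar die later when plain water is also available, and the delay is far longer for some bacterial strains than others. That does not establish the same for flies or for host genotypes, but your first run can test it.

Cross the two fly lines with bacteria or sterile sucrose, and cross those with the presence or absence of a water capillary. Fill replicate vials for all eight groups with flies matched for age and sex, and refill the capillaries on one schedule. The sterile groups will reveal whether water helps either line regardless of infection.

Compare each line with its own controls, and report the genotype effect separately for each drinking arrangement. You can simplify later if water leaves both survival and the genotype gap unchanged. For now, collect enough flies for eight groups.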